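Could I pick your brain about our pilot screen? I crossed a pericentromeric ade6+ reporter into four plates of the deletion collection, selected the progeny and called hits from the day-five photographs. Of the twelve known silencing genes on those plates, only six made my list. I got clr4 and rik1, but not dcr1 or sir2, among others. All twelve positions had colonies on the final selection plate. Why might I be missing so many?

Most likely your calls are catching only the strongest phenotypes. Loss of clr4 or rik1 gives nearly white colonies, whereas sir2 can be subtle, especially at the outer repeats. If you scored colour, call hits by growth without adenine instead. Relaxing the colour cutoff tends to add many unrelated pink strains, possibly because their deletions affect pigment. However, dcr1 should be clearly pale, so I'd also question what is growing at that position.

Look at the six misses beside wild type in the photographs, then streak them to single colonies on low adenine.

- If they are uniformly pink, your cutoff is too strict, and they should be good controls for the growth assay.
- If they give both red and pale colonies, the pinned spot may be a mixture. Surviving parents, heterozygous diploids or progeny lacking the reporter can all mask a hit. Check that you select for both the deletion and a reporter-linked marker, and tighten the counterselection, for example with three days at 42°C after sporulation or the PEM cycloheximide system.
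- If they stay red, check by PCR for the reporter and for loss of the gene, in both progeny and library stock. Collections contain some wrong strains, and G418 resistance doesn't prove identity.

If that leaves it unclear, cross a verified dcr1 deletion by hand and compare it with the screen isolate. Before scaling up, rerun these four plates in quadruplicate on PMG without adenine, with a supplemented copy to flag sick strains. Allow about five days at 32°C, until a verified sir2Δ separates from wild type. Score growth as strong, intermediate, slightly above wild type or wild type, and shortlist the top two classes whatever their colour. Use the verified positives to check that cutoff at your insertion site. Weak mutants, such as those in SHREC, may still be missed.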